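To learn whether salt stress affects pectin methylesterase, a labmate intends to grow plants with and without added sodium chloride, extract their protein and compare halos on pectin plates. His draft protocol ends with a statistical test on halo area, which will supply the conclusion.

Examine the plants' pectin too. Blot equal sugar from hot-water wall extracts of both groups, and probe with 2F4 in calcium-containing buffer, supported by JIM5. Salt strengthens these de-esterification signals in Arabidopsis seedlings while extractable activity stays level, so his statistical test could miss a response. Other species need checking individually. He should also plate one untreated extract with and without 100 mM extra NaCl, because sodium salt in the gel markedly raises the Arabidopsis reading. Both measurements belong in the protocol before it can support a negative conclusion.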